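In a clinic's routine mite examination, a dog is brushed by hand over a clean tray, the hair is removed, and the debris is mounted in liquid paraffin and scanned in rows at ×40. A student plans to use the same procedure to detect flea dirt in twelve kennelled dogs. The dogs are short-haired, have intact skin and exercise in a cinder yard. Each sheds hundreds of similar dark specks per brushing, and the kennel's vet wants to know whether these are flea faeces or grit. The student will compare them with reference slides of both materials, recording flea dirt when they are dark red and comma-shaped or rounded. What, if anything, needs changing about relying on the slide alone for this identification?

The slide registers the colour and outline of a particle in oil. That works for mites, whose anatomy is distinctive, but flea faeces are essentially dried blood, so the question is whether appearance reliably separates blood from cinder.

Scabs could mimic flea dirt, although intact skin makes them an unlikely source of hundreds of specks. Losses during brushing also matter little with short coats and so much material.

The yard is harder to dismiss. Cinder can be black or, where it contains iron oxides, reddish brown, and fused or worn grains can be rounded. The relevant issue is whether such grains could alter the verdict on an entire brushing. Each sample contains hundreds of similar specks, so no decision depends on an isolated particle. Flea faeces in that quantity would supply many dark red commas and pellets, translucent at their thinner margins. Cinder would supply mainly rough, irregular mineral fragments, among which a few reddish or worn grains would be evident exceptions.

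The student will also have both materials on reference slides. Differences in texture, outline and transmitted colour can thus be checked directly, and ambiguous pieces can be passed over with ample material remaining. Although all twelve dogs share the yard, its grit is precisely the alternative that the comparison is designed to recognise.

Microscopy is more vulnerable when flea dirt is scarce and one small fragment must be found among other debris. That limitation does not apply to identifying the dominant material in a heavily speckled sample. A water test would be a valid alternative, but is unlikely to change the answer.

No change is needed. The student should use the paraffin mount and row-by-row scan at ×40, compare the specks with the references, and record the result for each dog as proposed.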